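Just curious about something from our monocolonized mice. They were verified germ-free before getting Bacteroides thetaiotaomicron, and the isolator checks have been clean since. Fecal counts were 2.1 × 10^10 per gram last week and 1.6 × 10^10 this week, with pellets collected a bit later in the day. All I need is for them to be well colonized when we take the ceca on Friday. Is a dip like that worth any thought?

No, that dip is nothing to worry about. Both counts are right where you'd expect for B. thetaiotaomicron in monocolonized mice, and a difference of about 0.1 log is within ordinary variation from dilution, plating and pellet water content. The later collection could contribute a little too.

Your mice are well colonized, so go ahead and take the ceca on Friday without an extra count.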